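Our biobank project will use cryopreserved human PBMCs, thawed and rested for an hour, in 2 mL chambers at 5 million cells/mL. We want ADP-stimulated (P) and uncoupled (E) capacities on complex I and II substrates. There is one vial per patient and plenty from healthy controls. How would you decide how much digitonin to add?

**Best answer:** You are choosing a preparation step that must open cells up yet leave a later function intact. Evidence that it does the first well says little about the second, so both need watching.

With fresh PBMCs, watching only succinate and ADP respiration during digitonin titration gives a biphasic response whose highest point is an overdose: E subsequently falls below P. Why is unknown. I would suspect this in thawed cells too, perhaps at different doses, and you could spend irreplaceable vials on falsely low E values.

Thaw and rest control cells exactly as you will the patients'. Take separate chambers through the full protocol at 2, 3, 4, 5 and 6 µg/million cells, extending downward if E already trails P at 2. Underdosing should hold P back, whereas overdosing should reduce E and then both rates. Select the dose where both stay high and E/P is closest to 1, and confirm it on other controls before opening patient vials.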